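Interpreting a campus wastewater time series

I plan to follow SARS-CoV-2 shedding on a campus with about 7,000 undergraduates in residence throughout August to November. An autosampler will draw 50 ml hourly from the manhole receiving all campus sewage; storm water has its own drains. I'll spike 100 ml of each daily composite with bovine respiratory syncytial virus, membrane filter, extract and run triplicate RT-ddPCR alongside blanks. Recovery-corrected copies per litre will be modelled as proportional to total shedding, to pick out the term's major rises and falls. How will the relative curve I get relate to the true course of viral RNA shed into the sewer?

Let's start with what the droplets count, which is target RNA in the extract. After recovery correction, we have roughly the RNA entering the sewer divided by the water carrying it. If nobody were shedding, we would see essentially no positive droplets while the bovine virus still came through. The blanks reveal laboratory contamination, and the spike reveals losses or inhibition that might hide a real signal.

Could the water alone draw our curve? To fake a fivefold rise, flow would have to fall to a fifth. Here we have a steady resident population, all the campus sewage and separate storm drains. Weekends, events and some groundwater seepage might move daily flow by roughly tens of percent, whereas major waves generally move shedding severalfold to tenfold or more. Dilution can reorder similar days, but it is unlikely to create or erase a major wave.

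Next we ask whether the recovered sample represents the sewage. Hourly draws can miss brief pulses from a few shedders, and freshly spiked virus may not behave exactly like viral RNA lodged in faecal solids. A steady recovery mismatch only rescales the curve, so it would need to drift severalfold over weeks to mislead us, and nothing here suggests that. Patchy sampling will add scatter, especially when few people are shedding, but that eases as their number grows.

So we should get a noisy, roughly proportional version of the true course of RNA shed into the sewer, with the major rises and falls in the right places. We can read sustained, severalfold changes with reasonable confidence, ideally on a centred average of several days, while giving little weight to isolated spikes or wiggles near the detection limit. Flow measurements would refine the peak heights, but the plan serves its stated purpose as it stands.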